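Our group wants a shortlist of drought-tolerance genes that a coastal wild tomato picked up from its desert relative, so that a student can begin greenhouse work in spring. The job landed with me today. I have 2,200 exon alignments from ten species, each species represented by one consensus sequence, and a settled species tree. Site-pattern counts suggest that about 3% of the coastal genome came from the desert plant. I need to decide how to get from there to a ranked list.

The tempting start is to fit donor, recipient and one sister in bpp, then rank loci. But the ranking presumes that the transfer happened. With single sequences, decisive support for a few percent can come and go with the species included and the other gene flow modelled.

So the shortlist waits. I'll launch all ten species first on the fixed tree, with loci split into random halves. Meanwhile I'll look for major exchanges elsewhere, including between ancestors and sisters, and run several triplets and five-species sets containing those lineages. The five- and ten-species sets each get fitted with and without those exchanges.

For each direction, with a uniform prior on the introgression probability φ, I'll compute B ≈ Prior(φ<0.01)/Posterior(φ<0.01), then repeat at 0.001. I rank genes only if B stays above 100 across sets, models and halves, including all ten species.

If verdicts conflict, I'll tell the group the transfer is unresolved and request phased sequences from more coastal plants. Evidence for this instability is thin, so my own comparison must show whether it affects us.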